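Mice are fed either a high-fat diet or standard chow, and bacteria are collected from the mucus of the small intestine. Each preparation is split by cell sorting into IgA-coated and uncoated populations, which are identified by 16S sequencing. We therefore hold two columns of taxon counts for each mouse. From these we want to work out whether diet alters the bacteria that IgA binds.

Let p and n be a taxon's coated and uncoated proportions, each plus a pseudocount. Define binding as I = −(log p − log n) / (log p + log n).

Suppose a rare taxon is equally common in both populations, so I should be zero. If denoising discards it from a shallow uncoated library, it survives only in the deeper partner. Rarefying merely removes reads, so that loss is permanent. With a pseudocount of 0.0000001, one read in 5,000 against none gives I = 0.31, while a true doubling from 0.1% to 0.2% gives just 0.05.

Swapping the depths reverses the error. This suggests a signed measure, taken before rarefying:

d = log2(raw coated reads / raw uncoated reads)

If d differs by diet, omitting it credits its influence to diet. Hence, for each taxon, fit:

I ~ diet + d + batch + age + sex

This mechanism is plausible but unconfirmed, so test d without presuming its sign. Give diet effects with and without d, which may partly reflect true binding. Separating the two requires that the diets overlap in d.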